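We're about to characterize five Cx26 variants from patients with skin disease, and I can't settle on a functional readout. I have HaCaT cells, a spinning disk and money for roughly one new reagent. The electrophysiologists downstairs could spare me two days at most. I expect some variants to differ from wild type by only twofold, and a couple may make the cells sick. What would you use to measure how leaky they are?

I'd measure DAPI uptake by time-lapse and spend the money on DAPI or whichever expression reagent you lack. Single-cell slopes can resolve twofold differences if you correct for expression.

- Express each variant with a separate fluorescent marker, and image by 24 hours, before cells sicken. Raising culture calcium to 3 to 4 mM may protect them.
- Image 5 µM DAPI every 30 seconds for 15 minutes, in both normal calcium and divalent-free saline, since leak at normal calcium matters most for disease.
- Compare nuclear slopes at matched expression against wild type and empty vector on at least three days.
- Exclude cells that stain abruptly, and confirm block with 100 µM flufenamic acid.

Save the patching for wild type and two ambiguous variants, because dye uptake can miss altered ion permeability.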